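Mix something that changes with plenty that doesn't, and the change shrinks. Ask people to find rewards after watching a demonstration, then hide that demonstration. A minority copy every choice, failures included. We don't know why, but averaged with everyone else, their distinct strategy looks like a little forgetting all round.

The mixing can happen over time, too. Replace a well-practised sequence of button presses and people stumble, then quickly begin adjusting. Score the entire session with the new sequence, and you probably underestimate the stumble.

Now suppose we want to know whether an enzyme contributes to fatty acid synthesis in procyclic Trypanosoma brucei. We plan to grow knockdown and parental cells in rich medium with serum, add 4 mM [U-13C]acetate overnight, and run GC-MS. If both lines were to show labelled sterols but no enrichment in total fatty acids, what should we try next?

Ask what went into that total, because a quiet majority can drown out an active minority. Our copiers, our early stumbles, are the freshly built fatty acids. Around them lies a mass of older and scavenged molecules. We could dismiss the enzyme on an assay that cannot even see synthesis in the parent.

You might object that such a big pool must consume more acetate. It doesn't: ordinary cells send similar amounts to fatty acids and sterols, and the bigger pool probably dilutes its label into the natural background. We can't sort these molecules as easily as participants, so we remove the background by switching to carbon-14. Give each line 10 µCi of [1-14C]acetate in 5 ml for 16 hours, with acetate, glucose, threonine and leucine matched. Isolate the fatty acid methyl esters by thin-layer chromatography, and compare counts per cell.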